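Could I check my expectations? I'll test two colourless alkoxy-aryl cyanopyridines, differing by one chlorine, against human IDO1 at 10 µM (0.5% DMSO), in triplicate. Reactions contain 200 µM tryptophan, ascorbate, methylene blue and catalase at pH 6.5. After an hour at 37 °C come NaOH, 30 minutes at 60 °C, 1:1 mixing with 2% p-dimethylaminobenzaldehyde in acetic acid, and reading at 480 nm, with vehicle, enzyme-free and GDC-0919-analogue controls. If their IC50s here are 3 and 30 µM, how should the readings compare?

The colour at 480 nm tracks kynurenine, so stronger inhibition means a lower reading. Assuming ordinary dose-response curves with a slope of one, the remaining activity is IC50/(IC50 + 10 µM), which gives 3/13, or 23%, and 30/40, or 75%.

Could the compounds change the colour themselves? They're colourless and only about 5 µM after mixing, so they'd have to turn into strong dyes to matter. As described, they have no primary aromatic amine or reactive pyrrole to condense with the aldehyde, and at roughly 130 mM in the stock, that reagent is far too plentiful to deplete. Nor do they have an obvious group for trapping kynurenine, which would typically be in excess at tens of micromolar. I don't see interference changing this comparison.

After subtracting the enzyme-free blank, expect the 3 µM compound to read about a quarter of vehicle and the 30 µM compound about three quarters, with a fully inhibitory GDC-0919-analogue control near the blank. The weaker inhibitor should give roughly three times the signal of the stronger one.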